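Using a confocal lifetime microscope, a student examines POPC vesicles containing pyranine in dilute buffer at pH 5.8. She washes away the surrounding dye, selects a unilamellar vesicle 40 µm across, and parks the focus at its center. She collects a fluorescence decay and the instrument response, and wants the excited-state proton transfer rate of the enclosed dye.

A fluorescence decay reports the surroundings of only those molecules whose light reaches the detector.

**Question 1. When does enclosed pyranine transfer its proton more slowly, and does that apply here?**

In POPC vesicles a little over 100 nm across, the rate can fall to about half its bulk value. The probable cause, though it is unproven, is interaction with inner-leaflet lipid, which amounts to tens of millimolar in so small a compartment. Here the focus is about 20 µm from the membrane, and a dye molecule diffuses only a few nanometers while excited. The detected molecules are not touching lipid. She should expect the usual aqueous rate of about 9 ns⁻¹.

**Question 2. How should she obtain the rate?**

She should proceed as for an ordinary solution, exciting near 400 nm and detecting the protonated form at 440–470 nm. At pH 5.8, most ground-state dye is protonated. She fits the initial decay with a model convolved with the instrument response, starting at 9 ns⁻¹ and leaving the rate free. The response matters because the decay takes only about 110 ps.

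She then treats the recombination tail on its own, multiplying the intensity by exp(t/τ), with τ ≈ 5.5 ns. On log-log axes, the late slope should approach −3/2 for three-dimensional diffusion, unless the buffer scavenges enough protons to distort it.

**Question 3. How should she check and interpret a bulk-like result?**

She should measure free dye in the same buffer, at the same pH and with the same optics. Agreement is the expected outcome and is no reason to suspect leakage or adjust the rate downward. She can report bulk-like transfer at the vesicle's center. Transfer at the membrane surface would be a separate experiment, requiring a lipid-tethered probe.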